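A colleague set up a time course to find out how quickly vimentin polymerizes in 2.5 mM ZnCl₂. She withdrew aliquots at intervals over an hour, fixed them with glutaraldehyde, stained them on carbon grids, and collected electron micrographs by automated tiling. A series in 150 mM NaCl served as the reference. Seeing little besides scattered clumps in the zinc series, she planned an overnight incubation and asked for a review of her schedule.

Waiting longer does not address the main weakness, which is that every time point passed through a grid. Zinc can turn vimentin into bundles visible by light microscopy within about 15 minutes while negative stain shows almost nothing. Poor adsorption or loss during washing is the likely, though untested, cause. Neither fixation nor extra tiles can be relied on to reveal them.

She should run the reaction on the surface she will image. That means mixing 5 µL each of 10 µM vimentin and 5 mM ZnCl₂ on a glass slide, covering it, and following wide fields by differential interference contrast at room temperature, with no rinsing or drying. Slides lacking protein or lacking zinc provide the blanks, and a reaction containing one part FITC-labelled vimentin to four parts unlabelled shows whether the fibres contain protein.

To check her existing series, she can spin a parallel reaction at 100,000 × g for 30 minutes and run both fractions on a gel. Abundant pelleted vimentin would suggest that her grids missed the product. Electron microscopy remains right for the NaCl reference.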